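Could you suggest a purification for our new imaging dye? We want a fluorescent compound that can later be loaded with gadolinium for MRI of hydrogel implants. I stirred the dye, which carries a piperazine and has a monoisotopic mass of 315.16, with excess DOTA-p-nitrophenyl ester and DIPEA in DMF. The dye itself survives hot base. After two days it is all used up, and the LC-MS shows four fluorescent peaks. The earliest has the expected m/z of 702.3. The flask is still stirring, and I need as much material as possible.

Hold off on the column, because the three later peaks may be your conjugate in a recoverable form. This reagent can leave one to three p-nitrophenyl groups on the chelator, presumably as esters of its free acids. Heat removes them. If you collect only the 702.3 peak now, everything in that form goes to waste.

1. Identify the later peaks. Their neutral masses should fit amine + 386.18 + 121.02n, so extract the singly protonated ions at m/z 823.4, 944.4 and 1065.4. If none is present, skip the heating.
2. If they are present, stir the mixture at 70 °C for 3 hours. This is the step that recovers the material. Do it with the DIPEA still there, before any evaporation or acid, since cleavage should be slower without base. Try a small portion first if you have any doubt about the dye under these exact conditions.
3. Cool a sample and rerun the LC-MS. The heavier species should be gone and the 702.3 peak should be larger. Do not judge by free p-nitrophenol, which also comes from surplus reagent.
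4. If some remain, keep heating and check every hour, stopping at any sign of dye breakdown. A little water might help a very dry mixture, but that is untested, so confine it to an aliquot at first.
5. Cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA. Locate p-nitrophenol at 317 nm, bearing in mind that your dye may absorb there too.
6. Combine fractions of at least 95% purity that contain neither adducts nor metal complexes, and freeze-dry them.

The time and temperature are workable rather than optimized, and the size of the gain is not established. Your own peak areas give a rough estimate, although nitrophenyl groups exaggerate the adducts' share of the UV signal.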